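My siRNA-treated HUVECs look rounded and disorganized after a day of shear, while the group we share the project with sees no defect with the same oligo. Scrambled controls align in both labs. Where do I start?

Start by comparing knockdown at the protein level in both labs, at the start and end of shear. My best bet is that yours is deeper, or that your transfection stresses the cells enough for flow to expose it.

Swap protocols, especially siRNA dose, reagent, timing, basal flow medium and shear, and compare preflow images and static knockdown slides. If yours are already sparse or rounded, titrate down to around 5 to 10 nM and seed to equal confluence, since thin monolayers align poorly. If their knockdown is weaker, have them try your conditions. If it matches, exchange cells and medium to test donor and serum effects.

If your basal media differ, run control and knockdown in both at matched serum, shear and donor. VEGFR2 knockdown can impair alignment in M199 yet spare it in EBM-2, though your target may behave differently.

Before calling it a phenotype, reproduce it with a second independent oligo or an siRNA-resistant rescue, because scrambled controls don't exclude off-target effects.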